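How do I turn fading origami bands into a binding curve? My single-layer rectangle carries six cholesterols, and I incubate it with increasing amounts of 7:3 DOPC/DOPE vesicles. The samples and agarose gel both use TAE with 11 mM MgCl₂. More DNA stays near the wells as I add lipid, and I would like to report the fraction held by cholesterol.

Repeat the experiment without magnesium before fitting anything. It can stick even unmodified DNA to these lipids, inflating your estimate. Extra NaCl in the incubation is no guarantee, since sodium disperses once the sample meets the magnesium-containing running buffer.

Wash the rectangles five times with 400 µL of 50 mM HEPES, 500 mM NaCl, pH 7.6, in a prerinsed 100 kDa filter (1,500 × g, about two minutes each). The concentrated salt can keep them folded, which you should confirm by AFM. Prepare your vesicles in this buffer too.

Try 3 nM origami with 0–500 µM lipid for an hour. Use magnesium-free 0.5× TAE for both the 1.5% gel and the tank, and run at 65 V for 90 minutes in ice water. Plot 1 − I/I₀, where I/I₀ is the free-band intensity relative to the lipid-free lane.

Labs have had mixed results, so check that cholesterol-free rectangles stay unshifted at 500 µM lipid while the tagged ones give a defined band that shifts progressively.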